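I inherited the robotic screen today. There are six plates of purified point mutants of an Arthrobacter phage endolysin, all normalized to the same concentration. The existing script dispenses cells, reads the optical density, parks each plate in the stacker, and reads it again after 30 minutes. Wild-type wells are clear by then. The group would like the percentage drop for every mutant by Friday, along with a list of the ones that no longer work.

What would a zero mean here? It could be a dead enzyme, but it could also be one that waits an hour or more and then lyses nearly everything. Simply moving the second read later won't do, because delayed mutants could then look normal. I need whole curves.

I'll cycle plates through the reader for a minimum of three hours, with wild type and enzyme-free cells on each. If the robot can't revisit them often enough to catch the steep part, I'll run smaller batches. The three hours comes from thin experience with a different endolysin, so I'll check my slowest wells before stopping.

With control decay accounted for, I can fit OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)] to the finished traces, getting upper and lower levels A1 and A2, midpoint t0 and width τ. I'll replace percentage drop with lag, t0 − 2τ, and peak rate, (A1 − A2)/(4τ). For wells that fall immediately, I'll take the steepest slope and leave lag unresolved. Anything still flat goes on Friday's list with the time and dose attached.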